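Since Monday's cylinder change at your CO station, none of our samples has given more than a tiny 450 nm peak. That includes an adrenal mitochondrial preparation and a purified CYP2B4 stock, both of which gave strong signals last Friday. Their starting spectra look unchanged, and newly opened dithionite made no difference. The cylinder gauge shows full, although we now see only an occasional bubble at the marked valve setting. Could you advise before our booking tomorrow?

Too little CO is probably reaching your samples, given the weak bubbling. A full gauge shows cylinder pressure, but the old valve mark may no longer give the same flow.

Before your booking, we should check the outlet valve and delivery pressure, look for kinked tubing or a blocked needle, and leak-test the connections. We should also confirm that the cylinder contains pure CO rather than a dilute mixture. Please don't use the station or turn up the flow meanwhile, as gas could be escaping.

Tomorrow, start with a CYP2B4 aliquot, bubbling at one or two bubbles per second for a minute. If Friday's signal returns, go ahead. If it stays small despite steady flow, we should try another cylinder. Keep your mitochondria frozen until that control passes.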